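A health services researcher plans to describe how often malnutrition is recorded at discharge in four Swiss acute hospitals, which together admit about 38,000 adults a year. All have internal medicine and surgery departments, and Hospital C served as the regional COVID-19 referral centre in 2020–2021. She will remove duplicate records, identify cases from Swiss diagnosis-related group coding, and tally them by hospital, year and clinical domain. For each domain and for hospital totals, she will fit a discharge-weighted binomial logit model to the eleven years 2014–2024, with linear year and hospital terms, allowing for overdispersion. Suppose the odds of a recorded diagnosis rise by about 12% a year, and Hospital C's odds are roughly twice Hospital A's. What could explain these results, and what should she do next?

Your outcome is a recorded diagnosis, which requires a patient to be malnourished, assessed, documented and coded. Comparing years or hospitals cancels under-recording only if the fraction captured stays the same, and that is unlikely. A 12% annual rise roughly triples the odds over the decade. Ageing and sicker admissions could contribute, but hardly that much, whereas wider screening, more dietitian involvement and the reimbursement value of malnutrition codes under SwissDRG could readily do so. Hospitals can also differ twofold in these practices. This limits what you can say about true prevalence, but it suits your aim of describing recording.

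The pandemic deserves a quick calculation, since Hospital C presumably took unusually ill patients then. However, 2020 and 2021 lie just past the midpoint of your series and have little leverage on the slope. Even a 50% rise in odds at every hospital in both years would add only about one percentage point to the annual trend. Likewise, doubling C's odds in those two years would raise its overall estimate by roughly 15–20%. Producing the whole twofold gap would take something like a sixfold surge, which is implausible and would be obvious in your tallies. Keep those years in.

The likeliest reading is that recording really has risen and is persistently more common at C, mainly through better detection and coding, with some contribution from case mix. Go ahead with the model and report it in those terms. Next, plot yearly proportions by hospital and domain, look for steps that coincide with changes in screening, staffing or coding rules, and check whether C's excess holds within both medicine and surgery. Then adjust for age and comorbidity if you can, and audit a sample of coded and uncoded charts from early and late years to see how much of the difference reflects capture.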